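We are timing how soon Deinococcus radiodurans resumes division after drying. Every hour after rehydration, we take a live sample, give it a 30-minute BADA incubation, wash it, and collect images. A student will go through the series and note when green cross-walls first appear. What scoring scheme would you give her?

Have her score membranes, because she could wait for green cross-walls long after division has restarted. In growing cells of this species, half an hour of BADA stains the outer wall with little or no signal in septa under construction.

Supplement each incubation with 15 µM Nile Red at minute 15. For every sample, plot the fraction of cells with partial red septa, and note when it starts rising. Include an undried exponential culture to confirm the green exterior and red-only septa, since support for that pattern is sparse and recovering cells may label differently.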